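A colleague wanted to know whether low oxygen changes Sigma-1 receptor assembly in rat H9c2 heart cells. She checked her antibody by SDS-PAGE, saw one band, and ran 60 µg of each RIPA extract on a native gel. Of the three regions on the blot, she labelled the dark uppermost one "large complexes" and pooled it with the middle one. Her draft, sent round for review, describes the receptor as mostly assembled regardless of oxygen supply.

The conclusion depends on a band that may contain no receptor. With this much RIPA extract, the uppermost region is probably background, and a large constant signal would make both conditions look highly assembled and alike. Her antibody check applies only to denatured proteins.

Before revising the draft, she should run receptor-knockout H9c2 extract next to wild type under native conditions and retain only regions lost with the gene. This is essential because the expected pattern comes from one cell line and antibody, and hers could behave differently.

Adding 25 µg lanes should lessen the uppermost signal, although dilution cannot settle its identity. She should also treat a dish for three hours with 2 µM BD-1047 before lysis. A shift from the bottom region to the middle under this antagonist would support calling them protomers and oligomers.

Provided those checks agree, she can relabel the uppermost region "non-specific" and divide each lane's middle intensity by its middle plus bottom intensities. Any oxygen effect will then describe extracted receptor, without establishing proportions inside living cells.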